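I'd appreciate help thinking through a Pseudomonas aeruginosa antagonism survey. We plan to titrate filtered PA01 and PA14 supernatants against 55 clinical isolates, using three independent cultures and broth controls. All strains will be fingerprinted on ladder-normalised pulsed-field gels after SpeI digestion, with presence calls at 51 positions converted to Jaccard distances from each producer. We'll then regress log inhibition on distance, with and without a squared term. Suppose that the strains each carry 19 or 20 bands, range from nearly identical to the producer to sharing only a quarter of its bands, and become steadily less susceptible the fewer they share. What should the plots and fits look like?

If this survey reached a wrong conclusion with clean broth controls and well-aligned ladders, I would look first at the conversion of bands into distances, which neither control checks. Could choosing Jaccard create the trend? Indices weight shared bands and shared absences differently, so they can reorder strains whose band counts differ widely. Yours all have 19 or 20 bands across 51 fixed positions, so Jaccard, Dice and simple matching are each determined almost entirely by the number shared. Switching index might swap near ties, but it could not reverse a steady decline or turn it into a hump.

The index does affect spacing, which matters for the squared term. With 20 bands per strain, sharing 15, 10 and 5 gives Jaccard distances of 0.40, 0.67 and 0.86. Successive losses of five bands therefore occupy less and less of the axis. If log inhibition fell by the same amount for each band lost, the curve would be roughly three times steeper at the far end than near zero. That could produce a significant negative squared term, but it would be a mistake to read it as peak antagonism at intermediate relatedness. Such a claim needs a fitted maximum inside the sampled range and points that actually rise towards it.

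For both PA01 and PA14, expect inhibition to be highest near zero distance and to fall towards a distance of about 0.86. The straight-line fit should have a clear negative slope and capture most of the trend. The quadratic may improve it somewhat, depending on the exact shape of the decline, but should describe a bending downward trend with no convincing interior peak. Jaccard is fine for this, and the other indices would give the same biological conclusion.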